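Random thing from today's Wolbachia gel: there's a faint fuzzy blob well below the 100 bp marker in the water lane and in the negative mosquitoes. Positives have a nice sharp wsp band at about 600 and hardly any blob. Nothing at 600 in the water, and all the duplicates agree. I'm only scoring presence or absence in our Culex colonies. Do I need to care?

No, that's almost certainly primer dimer, perhaps with some leftover primer. With no target to amplify, the primers react with each other, which is why the blob shows in the water and negatives and fades in the positives. Your water is clean at 600 bp and the duplicates agree, so score the sharp wsp band as present and the blob alone as absent.

There's no need to change the PCR. If you ever want a tidier gel for a figure, use a hot-start polymerase or reduce the primers to about 0.2 µM each.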